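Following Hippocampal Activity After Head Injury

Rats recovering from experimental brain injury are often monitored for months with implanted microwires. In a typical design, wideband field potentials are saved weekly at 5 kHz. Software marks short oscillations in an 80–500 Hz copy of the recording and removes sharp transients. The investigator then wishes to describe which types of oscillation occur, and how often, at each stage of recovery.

The customary procedure takes each event's frequency from the filtered copy, where any peak below 80 Hz has already been suppressed. A short, strong gamma burst spreads enough energy upward to be detected, survives transient rejection, and is then misnamed a ripple. In human recordings, roughly one detection in five can be of this kind. The share in rats must be checked directly.

Use the filtered copy only to time the Hilbert envelope maximum. At that instant, read the power spectrum from a Stockwell transform of the surrounding second of wideband signal. This transform uses a Gaussian window with a standard deviation of 1/f seconds at frequency f. Search from 60 to 500 Hz, having first dealt with any 60 Hz line noise. Accept peaks that a clear trough separates from slower activity, calibrating the criterion on visually reviewed rat events.

For every wire and week, tabulate gamma (under 80 Hz), ripples (80 to under 250 Hz) and fast ripples (250–500 Hz) separately. A frequency histogram that ends abruptly at the floor calls for a lower floor. Borderline labels can be checked against raw cycle spacing, since periods longer than 12.5 milliseconds indicate gamma.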